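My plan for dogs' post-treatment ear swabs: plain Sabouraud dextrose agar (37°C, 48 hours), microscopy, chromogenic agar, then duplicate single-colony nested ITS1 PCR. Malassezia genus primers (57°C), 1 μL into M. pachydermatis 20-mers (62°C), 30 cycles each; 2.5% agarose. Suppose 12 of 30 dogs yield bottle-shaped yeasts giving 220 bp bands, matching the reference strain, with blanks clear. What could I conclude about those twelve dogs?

If I imagine these identifications proving wrong despite a good reference band and clear blanks, I look first at primer specificity, which neither control tests. Sixty cycles on colony DNA could let a related Malassezia amplify despite mismatches, and a gel might not distinguish its product.

But that relative would first have to form a colony on plain Sabouraud agar. The other Malassezia species generally need added lipid, whereas M. pachydermatis grows without it. Ear wax carried on a swab might support a little initial growth, but hardly convincing colonies from twelve dogs within 48 hours. Growth on this medium and bottle-shaped cells already identify the species fairly well, so the PCR is confirming independent evidence.

Could first-round product have splashed between tubes while missing the blanks? That is possible with nested PCR, but to change the answer it would have to reach both duplicates from a different yeast that also looked like Malassezia and grew without lipid. I find that unlikely for one dog and very unlikely for twelve.

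The remaining question is how far the identification takes me clinically. This yeast also lives in healthy canine ears, and a single colony says nothing about its abundance or whether it is causing inflammation.

I would conclude that those twelve dogs, 40% of the group, had viable M. pachydermatis in the sampled ears after treatment. Because it grew in culture, this isn't just residual DNA from killed cells, and I wouldn't require sequencing to accept the species. The result alone doesn't establish ongoing otitis, treatment failure or resistance, nor distinguish persistence from recolonisation or exclude accompanying lipid-dependent species. To decide whether any of the twelve needs more treatment, I would use clinical signs and direct ear cytology.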